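A phage biologist would expect a stock that has been repeatedly picked from single plaques, banded by density and inspected by electron microscopy to hold one phage. It can hold two. Particles of similar build band together and look alike, though why they persist together in plaques is unknown. Sequencing distinguishes them.

Agreement among tests establishes identity only if at least one test could have separated the candidates.

**Worked case**

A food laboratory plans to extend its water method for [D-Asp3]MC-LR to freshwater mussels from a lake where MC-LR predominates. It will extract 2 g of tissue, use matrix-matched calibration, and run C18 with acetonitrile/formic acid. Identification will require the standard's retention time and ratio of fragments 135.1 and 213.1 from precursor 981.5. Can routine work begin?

The chromatographic peak resembles the density band, and the general microcystin fragments resemble the particle's outline. Neither records where a methyl is missing. Unrecognised isomers would therefore exaggerate the mussels' burden of this variant, however good the calibration.

MC-LR can occur with dmAdda isomers, demethylated on the Adda backbone, that coelute with [D-Asp3]MC-LR and give both fragments. Whether these mussels accumulate them is a suspicion to test first.

Unlike the phage problem, this needs no second technique, only more informative fragments. Quantify on 981.5 → 539.3, qualify on 375.2, and verify separation from [Dha7]MC-LR, another source of 539.3. Record 553.3, 361.2 and 585.3 in tissue from the lake, since spiked blanks cannot expose the problem. Peaks in all three beneath the analyte would indicate dmAdda forms. Finally, establish quantitation limits in mussel extract, because the selective ions are weaker.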